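It is easy to dismiss T cells when infected mice survive about normally without both major subsets. Yet removing either subset alone can lower survival. Nobody knows why, though possibly each keeps the other from doing damage. The general point is that taking away one component can change what the survivors do.

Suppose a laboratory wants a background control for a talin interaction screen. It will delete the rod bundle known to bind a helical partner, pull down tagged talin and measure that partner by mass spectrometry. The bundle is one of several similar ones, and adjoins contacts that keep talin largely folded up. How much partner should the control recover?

This control also removes a possible restraint, so simple subtraction may fail. The deleted bundle corresponds to the depleted subset, and the other bundles to the cells left behind, although the resemblance is only one of logic. If those bundles become available, subtracting the control would discard a real partner.

Expect recovery that may exceed wild type. Intact talin can be a low, masked baseline, and deletion probably exposes sites that outweigh the missing one, by an amount that cannot be forecast. Use the tag alone to define background. Compare the talins in at least three experiments, normalised to captured bait, and check that mutating the partner's motif abolishes any gain.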